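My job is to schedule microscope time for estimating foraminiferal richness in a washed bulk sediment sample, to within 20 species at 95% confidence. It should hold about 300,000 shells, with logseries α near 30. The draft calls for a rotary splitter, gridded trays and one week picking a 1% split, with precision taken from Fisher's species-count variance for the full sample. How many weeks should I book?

Size sorting during scooping is what people usually fear, but the rotary splitter should give representative portions.

What bothers me is that effort is being chosen with a precision formula in which effort never appears. Such a formula promises the same margin however little is examined, because it omits the unseen remainder and the error in projecting to it. Any schedule will look sufficient.

Fisher's variance levels off at α ln 2, promising about ±9 here, so I would book one week and miss the target. For regional surveys covering 1%, the real standard error is three to five times larger even when the logseries holds. I suspect that a split behaves like a sampled area, and can check this by simulation.

For n shells picked out of N, I expect s = α ln(1 + n/α) species, from a total S = α ln(1 + N/α). With U = S − s, x = n/(n + α) and X = N/(N + α),

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Picking 3,000 shells gives a margin near ±35. Reaching ±20 takes roughly 30,000, a 10% split.

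After the first week I will test the logseries fit and recompute from the observed counts. I will also repeatedly draw richness from Binomial(S, s/S), assign logseries abundances and refit, which should put about 95% of intervals over S. Meanwhile I will provisionally book ten weeks.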